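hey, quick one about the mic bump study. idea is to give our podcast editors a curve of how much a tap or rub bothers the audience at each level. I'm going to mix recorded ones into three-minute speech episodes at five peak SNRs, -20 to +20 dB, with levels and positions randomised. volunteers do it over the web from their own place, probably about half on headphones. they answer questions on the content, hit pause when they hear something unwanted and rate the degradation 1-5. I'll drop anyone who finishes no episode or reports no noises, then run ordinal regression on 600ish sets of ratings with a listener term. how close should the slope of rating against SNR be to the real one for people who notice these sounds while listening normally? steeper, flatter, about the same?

Let's follow one bump from playback to rating. We only get a score if someone notices it, so faint bumps are rated by the people who caught them. That would flatten our curve relative to one counting every miss as harmless. But our target is people who notice, so this selection, including dropping those who report nothing, largely matches the question.

We have also asked people to listen for noises, which could make them harsher or help them catch fainter ones. General harshness mostly shifts the curve. To change the slope much, vigilance must act very differently across levels. Some effect near +20 dB is plausible, but the content questions keep attention on the speech, and it should be small against a 40 dB span.

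Finally, small speakers lose much of a thump's bass. Our real audience uses mixed equipment too, though, and with randomised levels, the listener term absorbs much of that difference.

So we should expect about the same slope, with degradation easing as SNR rises and the most uncertainty at the faint end. We should label it as annoyance when noticed, and show editors the fraction noticed at each level alongside it.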